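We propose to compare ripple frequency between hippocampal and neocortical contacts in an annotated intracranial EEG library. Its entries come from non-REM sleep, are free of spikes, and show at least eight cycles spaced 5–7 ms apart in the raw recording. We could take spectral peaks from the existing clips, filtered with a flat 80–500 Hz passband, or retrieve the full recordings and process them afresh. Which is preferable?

Filter ringing from spikes is the customary objection, but these entries contain none. A subtler question is whether the filter dictates the frequency that is reported. Brief events spread across the spectrum, so a gamma burst below 80 Hz can survive as a fringe of energy above the edge and be assigned a ripple frequency.

That error requires a true peak outside the passband. Cycles 5–7 ms apart correspond to about 140–200 Hz, far from either edge, where a flat filter leaves a spectral peak in place.

I recommend the existing clips. Take each event's peak from them and compare the regions as proposed, since reprocessing would return essentially the same frequencies.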